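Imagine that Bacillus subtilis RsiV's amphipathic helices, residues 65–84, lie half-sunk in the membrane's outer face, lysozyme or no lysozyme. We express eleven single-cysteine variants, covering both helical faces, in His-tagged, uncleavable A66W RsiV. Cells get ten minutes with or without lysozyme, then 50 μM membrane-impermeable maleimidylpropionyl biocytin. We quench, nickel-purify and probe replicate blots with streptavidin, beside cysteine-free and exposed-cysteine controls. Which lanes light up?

Let's follow the label in from the medium. It is small enough to cross the cell wall and reach the membrane's outer face, where it reacts with cysteine thiolates in water. If we draw a half-sunk helix end-on, one side points into water and the other into lipid, where the reagent has poor access and the thiol rarely ionises. Being outside the cytoplasm therefore isn't enough to get labelled.

Could our cysteines dislodge the helices? Each variant changes just one residue to a small, fairly hydrophobic one, leaving the other membrane contacts intact. An individual variant might loosen, but erasing the pattern would require most substitutions on the buried face to do so. That is unlikely.

Could lysozyme change access by damaging the wall? The wall wasn't excluding the probe to begin with, and digesting it doesn't pull side chains out of lipid. Substantial lysis could cost us protein, which an anti-His blot would reveal, but it wouldn't reverse the two faces. Meanwhile, A66W prevents cleavage from separating the labelled region from its membrane anchor or tag.

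Next we extract, and ask whether signal could appear afterwards. Detergent exposes buried cysteines, but we have already quenched the maleimide, and the label already attached stays covalently bound. Streptavidin also recognises the cell's naturally biotinylated proteins, but nickel purification leaves most behind, and any carryover will appear in the cysteine-free lane too.

So we expect RsiV bands for the exposed-cysteine control and the variants whose cysteines face water. Lipid-facing variants should be faint or blank, positions near the waterline may be intermediate, and the cysteine-free control should be blank. Within each helix, accessibility should recur about every three to four residues. Because the helices stay put, the pattern should be essentially the same with and without lysozyme.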